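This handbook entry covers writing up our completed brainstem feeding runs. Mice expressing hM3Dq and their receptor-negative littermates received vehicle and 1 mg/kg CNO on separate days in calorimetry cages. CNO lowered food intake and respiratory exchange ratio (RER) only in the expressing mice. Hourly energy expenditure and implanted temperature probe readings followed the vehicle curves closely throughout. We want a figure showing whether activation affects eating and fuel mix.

Analyse these runs at the dose given. A routine CNO dose becomes misleading when it drives neurons hard enough to cool the animal and depress its metabolism, since that torpor-like state reduces eating and RER too. Such cases need titration towards 0.03 mg/kg. Here, temperature and expenditure held steady hour by hour, so there is no reason to repeat the work at lower doses.

1. Plot cumulative intake and hourly RER, calculated as VCO2/VO2, so that readers can see onset and duration.
2. Subtract each mouse's vehicle value from its CNO value, because each animal serves as its own control.
3. Compare those differences between expressing and receptor-negative mice, which separates neuronal activation from effects of the drug alone.
4. Include the existing temperature and expenditure curves, because they show that metabolism was maintained.
5. Report that activation reduced intake and shifted the fuel mix towards fat. Keep to that wording, since eating less can itself lower RER, and a claim of satiety would require a taste avoidance test.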